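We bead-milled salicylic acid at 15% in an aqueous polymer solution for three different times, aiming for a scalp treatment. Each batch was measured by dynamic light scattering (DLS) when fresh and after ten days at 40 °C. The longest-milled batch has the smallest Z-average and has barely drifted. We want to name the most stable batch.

Small crystals are more soluble than large ones: S/S₀ = exp(2γV/rRT), with bulk solubility S₀, interfacial energy γ, molar volume V, radius r, gas constant R and temperature T. Fine particles therefore dissolve and feed larger crystals, faster when warm. The resulting sparse needles can settle or escape sampling, while the surviving nanoparticles keep DLS steady. Your longest-milled batch could thus be the worst. Before ranking, examine redispersed, undiluted samples, fresh and stored, by optical microscopy at 200× and 500×. Reject every batch with needles longer than 2 µm, whatever its Z-average.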